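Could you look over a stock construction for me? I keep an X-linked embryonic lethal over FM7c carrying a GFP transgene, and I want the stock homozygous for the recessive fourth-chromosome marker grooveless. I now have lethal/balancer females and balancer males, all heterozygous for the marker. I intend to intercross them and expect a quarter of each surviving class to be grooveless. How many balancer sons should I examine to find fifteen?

Examine about sixty, and rear extra to cover chance. This scheme fails with FM7-A, Tb¹, an X;4 translocation whose males need an unmarked fourth bearing the X tip and rDNA, and so cannot be homozygous for another fourth. Your balancer is FM7c, which is not implicated and carries its own X tip, so the ordinary one-quarter expectation applies. Go ahead with the intercross. Collect grooveless balancer males and grooveless virgins with the kidney-shaped eyes of Bar heterozygotes, and mate them to found your stock.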